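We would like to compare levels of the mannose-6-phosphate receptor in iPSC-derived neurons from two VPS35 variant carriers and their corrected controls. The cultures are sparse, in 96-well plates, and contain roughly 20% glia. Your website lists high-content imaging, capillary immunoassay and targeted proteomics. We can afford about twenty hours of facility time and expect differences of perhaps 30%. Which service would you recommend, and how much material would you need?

We'd recommend high-content imaging, because it suits sparse cultures and measures neurons separately. In a lysate, differences in glial content could mimic or hide a 30% change.

1. Provide three independent differentiations, with all four lines on each optical-bottom 96-well plate. Allow six wells per line, plus staining controls, and aim for 100 to 200 neurons imaged per well.
2. Fix in 4% formaldehyde for 15 minutes and stain for the receptor (presumably the cation-independent form), MAP2, TGN46 and nuclei. Include a knockdown control for specificity.
3. We would collect confocal stacks at 40x and measure total background-subtracted signal per neuronal cell body, with the fraction at the trans-Golgi scored separately. VPS35 variants can redistribute the receptor, which can be mistaken for loss.
4. Budget roughly three hours for a pilot, twelve for acquisition and five for analysis. Compare each carrier with its corrected control, treating differentiations as the replicates. The pilot and first plates will indicate whether you need more.

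Capillary immunoassay is the best follow-up if total signal changes, as it is unaffected by redistribution. It needs about 5 µl at 0.2 to 1 mg/ml, so pool and freeze several spare wells per line now. Targeted proteomics is worthwhile if the antibody fails validation, but it would need larger cultures and probably exceed your hours.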